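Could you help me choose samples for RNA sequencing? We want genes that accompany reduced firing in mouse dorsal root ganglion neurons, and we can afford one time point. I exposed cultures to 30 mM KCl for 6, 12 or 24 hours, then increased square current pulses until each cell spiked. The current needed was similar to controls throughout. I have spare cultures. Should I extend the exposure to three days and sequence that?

Remeasure your existing time points before choosing. Sudden pulses can trigger one spike before sodium channels inactivate, so your cells may already be less excitable.

From −60 mV, give every neuron both square pulses and 1 s ramps, increasing ramp peaks by 10 pA up to 1 nA. Continue the pulses to four times rheobase, counting spikes. Cells that fire only to pulses are results, so enter their ramp rheobase as above 1 nA.

Sequence the time point where ramp rheobase and the proportion responding differ most clearly from age-matched controls.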